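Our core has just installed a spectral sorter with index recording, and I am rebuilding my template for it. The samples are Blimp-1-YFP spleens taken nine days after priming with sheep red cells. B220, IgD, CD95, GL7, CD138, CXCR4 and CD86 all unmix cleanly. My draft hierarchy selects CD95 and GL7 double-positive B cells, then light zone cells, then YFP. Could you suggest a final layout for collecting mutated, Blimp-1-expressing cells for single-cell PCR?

Change the hierarchy so that GL7 is read alongside YFP. Cells turning into plasma cells apparently downregulate GL7, and clean unmixing cannot rescue them once an upstream gate has excluded them.

Make B220-positive, IgD-low, CD95-positive cells the parent. Remove the light zone step, since dim cells occupy both zones and bright cells may fit neither. Find the YFP threshold with wild-type germinal center cells, then place the bright boundary near the onset of CD138.

Sort three regions: GL7-positive YFP-dim, GL7-positive YFP-bright, and GL7-low or negative YFP-bright. That third region holds the mutated cells your draft would lose. Do not extend it down into GL7-negative dim cells, as most of those should be germline. Use the indexed B220, CD95 and CD138 values to separate it from conventional B220-intermediate plasma cells, without rejecting anything for CD138 alone.

The supporting evidence is modest and comes from a GFP knock-in. For your reporter, sequence a few cells per region, rejected neighbors included, and keep regions where most cells have more mismatches than follicular B cells.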